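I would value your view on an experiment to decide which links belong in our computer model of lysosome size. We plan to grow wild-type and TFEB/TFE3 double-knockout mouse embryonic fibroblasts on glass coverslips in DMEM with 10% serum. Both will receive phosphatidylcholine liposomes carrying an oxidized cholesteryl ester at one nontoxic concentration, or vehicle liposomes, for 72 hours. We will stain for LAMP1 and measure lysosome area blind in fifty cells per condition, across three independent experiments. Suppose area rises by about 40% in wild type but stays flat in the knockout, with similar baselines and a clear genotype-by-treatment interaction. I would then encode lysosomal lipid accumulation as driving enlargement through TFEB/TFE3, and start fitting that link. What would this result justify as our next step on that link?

The result would show that enlargement after this treatment requires TFEB or TFE3 in these cell lines. The proposed link says more: that lipid accumulates in lysosomes and then acts through those factors.

Several alternatives are reasonably covered. Vehicle liposomes control for the carrier, the nontoxic dose argues against swelling from injury, and blinding limits scoring bias. Similar baselines make it unlikely that knockout lysosomes are already maximally enlarged. A clear interaction, assessed across the three experiments, establishes that the responses differ.

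What remains untested is whether both genotypes receive the same stimulus inside their lysosomes. Equal lipid in the medium does not ensure this. TFEB and TFE3 regulate genes involved in endocytosis, trafficking and lipid breakdown, and separately derived fibroblast lines can also differ in uptake. Knockout lysosomes might therefore stay small because little ester reaches them, though findings on reduced uptake in these knockouts are mixed across labs. Normal baseline size does not exclude that possibility, and LAMP1 staining reports nothing about lipid content.

The distinction changes the structure of the model. In one version, stored lipid activates TFEB/TFE3, which enlarge the compartment. In the other, TFEB/TFE3 permit lipid delivery, and the cargo distends lysosomes directly. Both predict a 40% rise in wild type and a flat knockout, so a good fit to these areas could not choose between them.

The justified next step is to hold off fitting and measure lysosomal lipid loading in both genotypes. A practical design would quantify the oxidized ester in lysosomal fractions by mass spectrometry, normalized to lysosome recovery, early in treatment and at 72 hours. Parallel wild-type coverslips should be stained for nuclear TFEB/TFE3, since factors that are required need not be activated.

Comparable loading together with nuclear entry would justify fitting the proposed link, whereas poor loading in the knockout would leave it unproven. Some role for TFEB/TFE3 is likely, but their position downstream of accumulation is at present only plausible.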